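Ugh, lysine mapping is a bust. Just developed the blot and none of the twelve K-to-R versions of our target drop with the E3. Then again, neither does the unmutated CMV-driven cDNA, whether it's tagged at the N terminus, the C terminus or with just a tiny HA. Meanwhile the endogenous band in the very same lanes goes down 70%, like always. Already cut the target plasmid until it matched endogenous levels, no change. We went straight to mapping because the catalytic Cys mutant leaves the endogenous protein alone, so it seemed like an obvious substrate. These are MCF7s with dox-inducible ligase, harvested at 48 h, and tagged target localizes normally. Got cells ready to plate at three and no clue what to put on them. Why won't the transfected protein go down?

My best bet is that your ligase lowers the target's mRNA, so the protein isn't a direct substrate. Your cDNA lacks the native promoter and presumably the UTRs, so it would escape that regulation. The Cys mutant can't establish degradation, because it can lose mRNA repression too. Forty-eight hours is plenty of time to degrade a transcription factor upstream, and a few E3s, such as parkin, can repress transcription themselves. Until the wild-type construct responds, the K-to-R mutants can't tell you anything.

At three, plate untransfected wild-type and Cys mutant ligase cells, with and without dox, for matched RNA and protein at 0, 8, 24 and 48 hours. Run qPCR for the target, adding an intronic primer pair on DNase-treated RNA. If both pre-mRNA and mature mRNA fall, that points to transcription. If only mature mRNA falls, suspect RNA stability and test the 3' UTR on a luciferase reporter. Since these are MCF7s, also blot for ER alpha and check TFF1 or GREB1 if your target is estrogen responsive. Any leftover RNA from an induction could give you the main answer today.

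Plate spare wells for a cycloheximide chase (50 µg/mL, 0 to 8 hours, starting after 24 hours of dox) and for MG132 (10 µM, final 6 hours). A real substrate should have a shorter half-life with dox. MG132 rescue alone won't prove it, because that would also protect an upstream regulator.

If mRNA is flat and the endogenous protein does turn over faster, your cDNA may be the wrong isoform, or its product may not join the complex that the ligase recognizes. Check which isoform MCF7s express and compare ligase binding by co-IP, using the Cys mutant as a trap. If neither mRNA nor half-life changes, test translation with a construct carrying both native UTRs.

Leave the K-to-R mutants in the freezer for now. If the RNA drops, proteomics about 6 to 12 hours after dox is your best route to an upstream substrate. If your E3 enters the nucleus, also try ChIP at the target promoter and add a nuclear export signal to the intact ligase, confirming export and matched expression. Loss of repression would suggest it acts in the nucleus, either on DNA or by degrading a factor there.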